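A hasty reader counts every cell with two pancreatic identity markers as a future insulin producer. Such cells can also express intestinal genes, possibly reflecting altered patterning, and their cultures may yield hardly any insulin cells. Protocols therefore have to be approved on their final output.

Bacterial gene surveys invite a similar error. A repeat that preserves the reading frame is scored as active, although one added amino acid can, for unknown reasons, leave no detectable enzyme function. The cases have no known mechanism in common, but each mistakes a prerequisite for the result.

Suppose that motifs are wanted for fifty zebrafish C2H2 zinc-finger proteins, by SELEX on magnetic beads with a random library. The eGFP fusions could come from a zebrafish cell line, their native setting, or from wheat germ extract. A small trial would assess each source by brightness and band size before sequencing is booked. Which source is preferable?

This trial stops short of the activity that matters. A test of prerequisites passes both working material and material that fails later, so it inflates success. Brightness corresponds to the identity markers, and band size to the intact frame, while sequence selection corresponds to insulin output or enzyme activity. The fish lysate could thus be approved and most of the sequencing wasted. Unlike the progenitors, these proteins offer no established warning marker, so selection itself must be the test.

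Start with wheat germ. For human arrays, expect motifs from slightly over half of wheat germ preparations, but only about a sixth of native-host lysates, for reasons still unknown. That ranking may carry over to fish, but needs checking. Put matched constructs from both sources, known binders among them, through SELEX together. Commit the remainder according to the number of reproducible motifs, and use brightness and bands only to spot failed expression.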